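Can an experiment capture something and still report it missing? Nucleosomes, the particles around which DNA winds, are mapped from the DNA lengths they protect against an enzyme. Fragile ones leave unusually short pieces, which standard analysis discards, so their positions appear bare.

Scissors can do the same to a protein blot. Claudin-23 from colon cells can migrate as though four times its size, probably because its molecules cling together. Cutting the blot down to the expected region removes it. Each time, the evidence is collected and then lost to a narrow definition of what to keep.

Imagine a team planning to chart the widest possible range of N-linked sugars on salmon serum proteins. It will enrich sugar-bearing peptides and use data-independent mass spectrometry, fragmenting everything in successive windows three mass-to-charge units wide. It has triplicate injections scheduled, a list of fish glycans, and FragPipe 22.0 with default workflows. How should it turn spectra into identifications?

The conventional first move, building a reference library, carries its own definition of what to keep, and anything outside it becomes unfindable. Here the fragment window, or the cut edge, is membership of UniMod, a register of protein modifications. Salmon could end up looking deceptively like better-studied animals.

FragPipe's default glyco-N-DIA workflow in this version exports only glycans with UniMod identifiers, regardless of extra runs or custom lists. Human plasma forfeits almost half its identifications. For salmon, a comparable loss is only a suspicion, which counting peptide-glycan pairs before and after a pilot export would settle.

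The team should start with what goes deepest in plasma: searching the spectra directly in Byonic, with precursor masses and charges taken from intact-ion scans. It should filter to a 1% false discovery rate, require repeat detection, and examine surprising sugars individually.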